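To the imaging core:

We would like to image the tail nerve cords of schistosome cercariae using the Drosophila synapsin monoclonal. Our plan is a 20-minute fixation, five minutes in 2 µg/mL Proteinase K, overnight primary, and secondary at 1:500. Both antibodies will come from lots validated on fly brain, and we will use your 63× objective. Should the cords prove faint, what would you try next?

Thank you for the details. Most people would suspect a bad antibody, but validated lots make that unlikely.

Consider instead what the target must endure before detection. Any procedure that loosens or separates material can dismantle its frailest features, which then seem never to have been there. In protein purification, partners held together by opposite charges can come apart through salt and dilution on a sizing column, and so be scored as not binding.

The chemistry differs here, but your enzyme could likewise remove the evidence while opening the tegument. Faint cords would suggest that too little antibody had entered, and the natural response, longer digestion, would risk still more signal.

Proteinase K does impair synapsin staining in cercariae, probably by degrading the epitope. Even five minutes often abolishes tubulin labeling in nerves while sparing flame cells, so bright staining elsewhere would prove little. We would drop the enzyme from the start. Fix for 2 hours in 4% formaldehyde, rinse, and permeabilize for 20 minutes in 1% SDS in PBS, at room temperature to keep the SDS dissolved. You should see two cords in the tail. If they remain weak, try tyramide amplification, which reportedly helps: apply peroxidase-conjugated secondary at 1:100 for 2 hours, wash for 2 hours, and develop with fluorescein tyramide at 1:50.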